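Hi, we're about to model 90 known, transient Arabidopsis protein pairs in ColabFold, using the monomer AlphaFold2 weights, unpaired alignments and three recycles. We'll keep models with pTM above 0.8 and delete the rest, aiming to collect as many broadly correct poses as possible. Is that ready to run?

Your only filter comes from the program being filtered. A program can be about as unsure of a roughly right answer as of a bad one, so cutting on its certainty can remove both. In your case, usable plant complexes could be deleted along with the misdocked ones.

With these weights, interface energy can make that distinction better, probably because misdocked chains often make little contact. Swapping pTM for interface pLDDT gains little unless you want only highly accurate poses.

Run the predictions, but keep everything. Apply Rosetta FastRelax with backbone and side-chain coordinate constraints, unramped, so that clashes don't swamp the score. Sort by InterfaceAnalyzer's REF15 cross-interface energy, provisionally accepting −16 or lower. Other groups report mixed results, so test this against pTM on solved complexes resembling yours, through your ColabFold setup, before deleting anything.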